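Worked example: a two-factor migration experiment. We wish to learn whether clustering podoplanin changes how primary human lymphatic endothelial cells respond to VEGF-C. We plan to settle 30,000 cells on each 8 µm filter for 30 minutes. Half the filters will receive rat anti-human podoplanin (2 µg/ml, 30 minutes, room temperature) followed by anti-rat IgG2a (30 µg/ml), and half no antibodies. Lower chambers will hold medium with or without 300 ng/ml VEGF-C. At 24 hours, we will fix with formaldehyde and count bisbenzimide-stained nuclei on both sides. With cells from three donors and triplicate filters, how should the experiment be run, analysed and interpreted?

Your treated filters receive immunoglobulin and its buffer as well as clustering. Comparing VEGF-C responses cancels a constant shift in migration, but not a change in responsiveness. Could the antibodies cause that nonspecifically? It is unlikely, because cultured lymphatic endothelium has little Fc receptor activity and 32 µg/ml is a modest protein load.

Handling and preservative deserve more attention. A 0.5 mg/ml secondary containing 0.1% azide would contribute roughly 1 mM, which could matter over 24 hours. Use azide-free antibodies, and give every filter the same room-temperature incubation and liquid changes.

With that matching, run your four conditions in each donor. Calculate percentage migration as lower-face nuclei divided by nuclei on both faces, and check the totals for cell loss or growth. Average the triplicates, then test the antibody-by-VEGF-C interaction with donor as a block, reporting each donor's VEGF-C increment with and without antibodies.

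A smaller increment with unchanged basal migration means that the treatment inhibits the VEGF-C response, and a larger one means enhancement. Proportional falls with and without VEGF-C suggest generally reduced motility. Podoplanin engagement is the likeliest cause of either pattern. Isotype-plus-secondary filters would confirm specificity, and primary-only filters would distinguish clustering from simple antibody binding.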